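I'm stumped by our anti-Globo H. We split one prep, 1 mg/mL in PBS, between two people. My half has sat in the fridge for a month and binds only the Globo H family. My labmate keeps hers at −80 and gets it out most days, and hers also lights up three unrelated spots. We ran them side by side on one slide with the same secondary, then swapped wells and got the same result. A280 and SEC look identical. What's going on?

My best bet is freeze-thaw damage to her half. Getting it out most days could mean twenty cycles, and PBS freezes badly, because the salts concentrate and the pH can fall by several units. A small fraction of antibody, probably partly unfolded or aggregated, can then bind a few unrelated spots and look convincingly selective. An array can detect that fraction when A280 and SEC can't, so judge these samples on the array itself. Your well swap has already ruled out position, and the shared secondary isn't the difference.

The other real possibility is that her frequently opened tube has picked up a trace of another antibody. Suspect that particularly if the three spots share a motif or match something else she works with.

The quickest direct test is to take some of your half, split it, and put one portion through ten to twenty freeze-thaw cycles while the other stays in the fridge. Run both beside hers at 1, 5 and 20 µg/mL. If the same three spots appear, you have your answer, and you can watch them for damage in future samples. Include some of hers spun at 15,000 g for ten minutes, and some preincubated with a Globo H conjugate. Improvement after spinning points to particles, although no change doesn't exclude soluble damaged antibody. If the conjugate blocks the Globo H spots but leaves the extras, they aren't coming from the normal binding site, which fits either damage or contamination. If cycling does nothing, contamination moves to the top, and a fresh prep is the simplest way out.

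For now, treat your half as the true specificity, retire hers, and recheck any results that relied on those extra spots. Keep a working tube at 4 °C with 0.02% azide, unless it's going on live cells. Add 0.2 M trehalose or 1% BSA to the rest to limit freezing damage, then snap-freeze single-use aliquots for −80 °C. Choose trehalose if you'll need A280, SEC or labeling, since BSA interferes with those. Histidine buffer with 5 to 10% sucrose is another option. If she wants a freezer stock she can dip into daily, 50% glycerol at −20 °C stays liquid.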